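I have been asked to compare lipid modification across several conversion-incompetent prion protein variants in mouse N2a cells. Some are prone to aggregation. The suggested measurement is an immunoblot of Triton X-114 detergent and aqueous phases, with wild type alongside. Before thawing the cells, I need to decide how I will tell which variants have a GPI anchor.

I cannot rank anchoring by detergent share, because some aggregating prion mutants in N2a cells remain partly aqueous while carrying anchors. Any variant that splits gets 3 M guanidine hydrochloride for 45 minutes at room temperature. I will then dilute with Triton X-114 buffer, separate at 37°C, discard the aqueous layer and redilute the detergent. That removal matters, since phosphatidylinositol-specific phospholipase C (PIPLC) shows no effect after mere dilution to about 0.5 M guanidine. I will separate again after incubation with and without PIPLC, and score enzyme-dependent loss from detergent as anchorage.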